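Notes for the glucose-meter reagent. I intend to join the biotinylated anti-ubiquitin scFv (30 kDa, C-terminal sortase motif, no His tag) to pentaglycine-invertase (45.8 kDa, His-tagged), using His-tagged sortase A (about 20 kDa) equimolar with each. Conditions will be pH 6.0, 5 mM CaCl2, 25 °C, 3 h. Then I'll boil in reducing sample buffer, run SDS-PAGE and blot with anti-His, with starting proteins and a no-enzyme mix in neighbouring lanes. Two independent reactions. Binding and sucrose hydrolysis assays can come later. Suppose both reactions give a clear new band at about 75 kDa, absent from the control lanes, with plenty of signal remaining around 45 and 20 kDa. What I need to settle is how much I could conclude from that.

Sortase cleaves the scFv's recognition motif, forms a thioester with it, and transfers it to the pentaglycine on invertase. The expected product is 30 plus 45.8 kDa, less the small released peptide, or about 75 kDa. It retains the invertase His tag and has a peptide linkage that survives boiling and reduction.

Because sortase is also His-tagged and present in equimolar amounts, a covalent sortase byproduct could appear on the same blot. To mislead, however, it would have to run near 75 kDa. The scFv-sortase intermediate would be about 50 kDa, close to free invertase, and its thioester is vulnerable to boiling with reductant. A sortase-invertase adduct would be about 66 kDa, but invertase supplies only the glycine nucleophile and has no stated recognition motif through which to form one. Species of 70 to 80 kDa made from sortase and scFv would need three chains joined by inefficient side reactions. These are unlikely to explain a clear band when the preferred pentaglycine acceptor is plentiful. Disulfide-linked or noncovalent assemblies should come apart in the sample buffer.

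The remaining lower bands are unsurprising. Sortase is regenerated, while reversible ligation, some hydrolysis and a pH below the enzyme's optimum can all leave invertase unconjugated. These factors limit yield without undermining the product's identity.

A new band of the predicted size, dependent on sortase and seen in both reactions, is therefore good evidence that the covalent scFv-invertase conjugate formed, with incomplete conversion. The blot does not establish an accurate yield, since transfer and tag detection vary between proteins, or show that either partner remains functional. It is reasonable to proceed to purification and the planned binding and sucrose hydrolysis assays.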